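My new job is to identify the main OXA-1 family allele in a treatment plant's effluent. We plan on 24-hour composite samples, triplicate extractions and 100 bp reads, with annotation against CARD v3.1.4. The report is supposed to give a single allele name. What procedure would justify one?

Each observation will cover only a small part of what I am trying to identify. A perfect match says little if other references share that stretch, and where one reference is just a piece of another, no read within it can separate the two.

That is how OXA-33 and OXA-140 relate to OXA-4 in this release. If the effluent carries OXA-4, the most frequent label could be either partial entry. Falling back on OXA-1 because it is the best known would also put the wrong name in the report.

I will trace the leading references to the full-length alleles that contain them, then search again with ties retained to see what fraction of reads is ambiguous. The final name must come from a complete assembled gene, with reads agreeing at the distinguishing positions. If those two labels dominate and assembly fails, I will write "an OXA-1 family gene, most likely OXA-4" and list both partial entries.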